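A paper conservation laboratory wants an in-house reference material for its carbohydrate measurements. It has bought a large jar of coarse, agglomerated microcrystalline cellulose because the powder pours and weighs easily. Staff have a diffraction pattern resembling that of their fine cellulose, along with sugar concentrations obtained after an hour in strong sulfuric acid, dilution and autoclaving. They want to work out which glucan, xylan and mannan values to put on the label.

Follow one polymer from the balance to the detector. A dry mass m with polymer fraction p contains mp of that polymer. Hydrolysis adds water, so it could yield mp/a of sugar, where a is 0.90 for hexoses and 0.88 for pentoses. Only a fraction h is released, and a fraction R survives heating. In volume V, after further dilution by a factor D, the concentration is C = mphR/(aVD).

Rearranging gives ph = CVDa/(mR). Soluble standards supply R but reveal nothing about h. The result therefore equals p only when release is complete.

Some coarse agglomerates fail that condition after an hour, probably because acid penetrates slowly, even when their crystallinity looks ordinary. Mainly glucan is missed, so normalising would inflate xylan and mannan while hiding the loss. The preparation must bring h close to one.

1. Ball-mill the powder and dry it.
2. Accurately weigh three portions of about 5 mg, and wet each completely with 50 µL of 72% (w/w) sulfuric acid.
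3. Leave them for four hours at room temperature, mixing now and then. This duration may not be harmless at 30 °C.
4. Carefully add 1.45 mL of water, and autoclave at 121 °C for an hour with sugar recovery standards.
5. Centrifuge, inspect for a pellet, and measure the dissolved sugars.
6. Calculate 100CVDa/(mR) for each polymer. The total should be near 100.

Since p is fixed, changing the swelling time tests the preparation. Run one-hour portions and an easily hydrolysed control alongside. Higher glucose with level xylose and mannose means that h was too low, while lower xylose means that sugar is being destroyed. This check matters because support for four hours is narrow, and the contributions of milling and time have not been separated.

Several percent may remain missing. Test for lignin and extractives, and put the unexplained balance on the label.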